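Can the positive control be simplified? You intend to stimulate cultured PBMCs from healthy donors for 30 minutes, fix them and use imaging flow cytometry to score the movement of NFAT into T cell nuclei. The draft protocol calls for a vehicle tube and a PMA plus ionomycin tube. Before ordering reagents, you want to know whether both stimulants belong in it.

Both belong in it. Ionomycin can be left out when the readout is IκBα loss or p65 phosphorylation in cultured healthy PBMCs. There, 30 minutes of 50 nM PMA activates essentially all T and B cells, with LPS needed as the monocyte control.

Your readout is NFAT, which enters the nucleus after calcineurin dephosphorylates it. Calcineurin needs a calcium signal, which ionomycin supplies and PMA does not. Keep PMA plus ionomycin, and score nuclear NFAT against vehicle-treated T cells as drafted.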